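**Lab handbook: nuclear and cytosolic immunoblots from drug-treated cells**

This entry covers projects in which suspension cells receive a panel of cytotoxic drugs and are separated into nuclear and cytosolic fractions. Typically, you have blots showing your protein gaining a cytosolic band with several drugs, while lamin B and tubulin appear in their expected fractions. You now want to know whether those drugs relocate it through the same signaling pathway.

Probe the fractions from every drug for a similarly sized nuclear paralog before proposing a pathway.

1. **Pick a paralog that could escape.** Lamin B and histones can remain in damaged nuclei, so their retention says little about soluble proteins. If the paralog shares the suspected regulation, use an unrelated soluble nuclear protein.

2. **Blot both proteins from the same preparations, including harvests before cells rupture.** Cover the entire panel, because one drug may release your protein selectively while another releases many.

3. **Calculate each protein's cytosolic share.** Divide cytosolic signal by cytosolic plus nuclear signal, after subtracting background and correcting for the proportion loaded. Untreated replicates show how much variation handling alone produces.

4. **Record a conclusion per drug.** A shift confined to your protein is selective relative to the paralog. A shift in both is not specific, even if a death inhibitor abolishes it, since that could also stop leakage.

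5. **Check by imaging intact cells.** Fragile nuclei can lose protein during extraction. Include an inert nuclear reporter before attributing release to leakage within cells.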